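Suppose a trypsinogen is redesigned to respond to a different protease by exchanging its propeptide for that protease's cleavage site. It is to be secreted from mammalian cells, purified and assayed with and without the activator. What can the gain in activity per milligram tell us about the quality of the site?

The exchange makes two changes, adding a site and deleting an acidic segment. The gain is roughly the fraction newly cleaved multiplied by the product's specific activity, so it reflects access, folding and purity as well as sequence. Deleting the segment can lower that gain, by an unknown mechanism. A small gain therefore cannot condemn the site.

To separate the changes, hold the site constant and restore the whole propeptide upstream, accepting that enterokinase can then activate the protein. Compare equal amounts of both versions before rejecting the site.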